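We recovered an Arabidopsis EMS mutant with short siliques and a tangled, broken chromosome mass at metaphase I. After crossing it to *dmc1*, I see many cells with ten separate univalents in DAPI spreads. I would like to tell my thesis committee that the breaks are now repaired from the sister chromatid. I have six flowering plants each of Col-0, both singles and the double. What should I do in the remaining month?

Spend most of the month finding cells in anaphase II or early telophase II. Your univalents may be broken yet look whole, probably because cohesin ties the pieces to the sister. That support is not fully lost until the second division.

Spread slightly older buds until you have about 50 such cells per genotype, drawn from all six plants. Leave metaphase II out of this total. Record bridges and fragment numbers, since partial repair may reduce the pieces per cell while every cell remains damaged. Calculate the fragmented fraction for each plant, keeping stages apart, and compare the double with each single.

Meanwhile, count seeds in mature siliques. A full rescue should yield about as few as *dmc1*, whereas a yield like your EMS parent's, if lower, argues against it.

Tell the committee that repair is restored only if the late cells resemble *dmc1* and prophase staining confirms that breaks form. If almost all contain fragments, say that meiosis I is milder but repair remains defective, although some breaks may have been mended.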